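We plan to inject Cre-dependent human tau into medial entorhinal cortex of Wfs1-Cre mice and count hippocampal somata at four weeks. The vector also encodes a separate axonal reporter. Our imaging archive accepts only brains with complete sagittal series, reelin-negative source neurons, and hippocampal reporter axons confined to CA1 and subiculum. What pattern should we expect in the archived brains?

Relying on one marker invites unrecognised populations to join in, much as unrelated bacteria at one tap can turn a Legionella water test positive. With Wfs1-Cre, moving from DV −3.3 to −3.7 mm shifts spread from CA1 toward the dentate, possibly by recruiting stellate cells that project there.

That would require dentate-projecting neurons among those expressing your vector. In every brain you accept, two independent features, reelin staining and axon destination, will already have shown that these are essentially absent.

So make the usual prediction for those brains: tau in CA1 stratum lacunosum, CA1 pyramidal cells and subiculum, with little in the dentate. Go ahead and count as planned.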